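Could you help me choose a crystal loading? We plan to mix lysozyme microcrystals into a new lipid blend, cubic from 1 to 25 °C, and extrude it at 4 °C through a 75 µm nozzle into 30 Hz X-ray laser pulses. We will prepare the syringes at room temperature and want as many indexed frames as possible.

Any loading calculation needs a path length, and yours belongs to a stream with no walls. Soft materials can swell or accumulate beyond an outlet, by amounts that vary with temperature. If your cold stream is broader than the bore, calculating from 75 µm will put more crystals in each shot than you intended, and the overlaps could pass for poor crystal quality.

Some cubic phases do widen on cooling, probably by stiffening, and form lumps where the pulses would otherwise break them off. This can give about twice the hits, with a lower fraction indexed but more indexed frames altogether. For your blend that is only a suspicion, so test a small portion at 4 °C, filming with the beam on. Convert its hit fraction H to crystals per shot with −ln(1 − H), and adjust the remainder toward at most one. That corresponds to about 63% hits, where single-crystal yield should peak.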